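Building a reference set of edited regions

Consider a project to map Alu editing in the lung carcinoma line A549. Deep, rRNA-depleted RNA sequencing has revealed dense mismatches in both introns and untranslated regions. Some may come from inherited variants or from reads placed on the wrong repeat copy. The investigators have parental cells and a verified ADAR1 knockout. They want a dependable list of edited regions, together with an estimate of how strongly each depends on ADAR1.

The decisive step is to add an ADAR1/ADAR2 double knockout. ADAR2 alone can support close to half of clustered Alu editing, mostly intronic and distributed over most edited transcripts. Removing calls shared with the ADAR1 knockout would therefore discard real regions and make sensitive callers look imprecise.

1. Sequence replicates of the wild type, the single knockout and the double knockout.
2. Discover clusters in the pooled wild-type reads. Merge regions of the same mismatch type within 100 nucleotides, initially requiring five sites per cluster. If strand is ignored, include both A-to-G and T-to-C. Treat C-to-T and G-to-A identically as noise controls.
3. Recount those regions in every genotype as E = G/(A+G) over reference adenosines. Mark poorly covered regions unevaluable.
4. Accept a cluster when 1 − E(double)/E(wild type) is at least 0.85, regardless of the single knockout. Label essentially unchanged clusters false and intermediate ones ambiguous.
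5. Estimate the ADAR1-dependent share as [E(wild type) − E(single)]/[E(wild type) − E(double)], separately for introns and untranslated regions. The remainder is what ADAR2 sustains alone, which need not equal its contribution when ADAR1 is present.
6. Tune the thresholds using the control transitions, which should form only a few percent of retained clusters.
7. Call clusters independently in each knockout, because accepted clusters lack double knockout signal by definition. The excess of editing-type transitions over controls should vanish in the double knockout.

Results from different groups are mixed, and cells with little ADAR2 or libraries of mature mRNA may retain far less editing. Check your own residual from the excess in the single knockout in step 7. Evaluate isolated sites separately, since the five-site filter removes them even when they are real.

If no double knockout can be made, label reproducibly reduced calls ADAR1-dependent. Leave persistent calls unresolved unless variants or misalignment explain them, and bound precision by counting unresolved calls first as false and then as true.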